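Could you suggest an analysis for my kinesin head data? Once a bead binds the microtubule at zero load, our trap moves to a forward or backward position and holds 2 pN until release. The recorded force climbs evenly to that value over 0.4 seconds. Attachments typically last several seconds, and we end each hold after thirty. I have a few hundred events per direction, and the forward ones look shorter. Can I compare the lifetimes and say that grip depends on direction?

Yes, compare the plateau lifetimes. They can mislead when a trap jumps almost instantly, loading the bond at thousands of pN/s and possibly changing how it breaks. Your force reaches 2 pN in 0.4 seconds, which is 5 pN/s. That is already as gentle as a slow-ramp assay, so there is no spike to investigate.

Start each clock when the plateau begins. Count releases during the rise separately, since those bonds never reached the test force. Treat attachments that outlast the thirty-second hold as right-censored.

Plot a survival curve for each direction. If each is close to a single exponential, estimate its release rate as the number of plateau releases divided by the total time bound at the plateau, including censored holds. Otherwise, compare the curves and their medians.

Bootstrap the forward-to-backward ratio by bead, because events from one molecule may be correlated. If the interval excludes one, report that release depends on direction at 2 pN, and give the nucleotide condition and rise time in your methods.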